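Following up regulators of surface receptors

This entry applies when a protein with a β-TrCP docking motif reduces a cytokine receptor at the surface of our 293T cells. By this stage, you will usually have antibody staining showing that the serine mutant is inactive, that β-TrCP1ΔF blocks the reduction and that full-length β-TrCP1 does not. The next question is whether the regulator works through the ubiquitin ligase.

1. Record the existing result as motif dependence. Both interventions disable one site and may exclude other binders, whatever the full-length control does.
2. Knock out β-TrCP1 and β-TrCP2 together, because either may cover for the other. Verify protein loss and failure of a known β-TrCP-dependent process.
3. Restore β-TrCP in the knockout, so that editing artifacts can be recognized.
4. Assay wild-type regulator, mutant and vector in parental, knockout and restored cells. This comparison matters most, because the mutant reveals how much activity never needed the motif.
5. Divide each readout by the matching vector value, since baselines can move. Keep signaling, surface staining and total abundance separate, since they can diverge.
6. Assign ligase dependence if wild type falls to the mutant's level and recovers on restoration. Continued superiority over the mutant supports a ligase-independent motif function.
7. Never declare independence from siRNA alone, because depletion is incomplete.
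8. Repeat the test in each line you use. Support for this procedure comes from one protein in a few lines, with conflicting results between labs.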